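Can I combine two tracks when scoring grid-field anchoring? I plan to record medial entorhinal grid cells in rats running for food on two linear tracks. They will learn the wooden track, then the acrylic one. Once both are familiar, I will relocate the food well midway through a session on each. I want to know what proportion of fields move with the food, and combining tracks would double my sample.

Score them apart first, because equally familiar environments need not be coded alike. In mouse CA1, in at least one head-fixed tactile-belt preparation, retained fields on the first belt follow a moved reward about as often as they stay put. On the second, roughly half follow and hardly any stay, even after equal training. Labs get differing results, and rat grid cells are another system, so for you this is something to test. If it applies, a pooled proportion would describe neither track.

Start half the rats on acrylic, and log each animal's order. In a few trained rats, move the food on the first track, then on the new track the next day. Report, per rat, the fractions of fields that stay, follow or shift in between, plus the cells lacking a field before or after.

If the fractions barely differ, work from that baseline. If they tilt toward the food, retest a control group on its first track, and test another group on its second after equal fixed-reward laps. Should the tilt survive that training, publish two proportions, one for each position in the order.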